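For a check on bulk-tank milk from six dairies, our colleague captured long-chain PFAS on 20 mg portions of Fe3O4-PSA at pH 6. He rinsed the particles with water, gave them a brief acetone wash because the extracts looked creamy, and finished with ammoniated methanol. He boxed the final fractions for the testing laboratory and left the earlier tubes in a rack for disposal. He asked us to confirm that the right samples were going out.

Rescue the acetone tubes and send those. He followed the logic of a weak anion-exchange cartridge, but this coating does not need ammonia to release long-chain PFAS. Thirty seconds in acetone can remove most of them, so the boxed fractions probably contain only what was left and could wrongly clear a dairy.

He should evaporate the particle-free acetone nearly dry under nitrogen, redissolve it in 200 µL of methanol, and ship it in polypropylene without PTFE liners. The laboratory should be told that fat probably came through as well. Next time, he should freeze the extract supernatant at −20 °C for an hour and filter it before loading.

The other fractions should stay in storage, since the evidence covers only one laboratory's particles and does not directly test successive washes. He can settle the matter by measuring all fractions from blanks and from spiked and unspiked milk. Labelled standards must go in after elution, or they will disguise losses. Percentage recovery per fraction is 100 × (found − unspiked) / added, corrected for the aliquot.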